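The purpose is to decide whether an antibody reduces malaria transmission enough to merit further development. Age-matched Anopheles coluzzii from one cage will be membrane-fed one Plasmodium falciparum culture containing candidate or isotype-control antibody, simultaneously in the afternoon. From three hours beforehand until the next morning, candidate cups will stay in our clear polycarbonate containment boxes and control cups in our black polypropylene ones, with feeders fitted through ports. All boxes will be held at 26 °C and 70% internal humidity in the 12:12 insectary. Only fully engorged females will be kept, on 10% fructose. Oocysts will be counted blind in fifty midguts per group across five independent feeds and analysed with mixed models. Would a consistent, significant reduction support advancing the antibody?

Using one mosquito cage and one parasite culture, fed simultaneously, removes several important differences between your groups, and the isotype control covers nonspecific effects of adding antibody. That leaves the boxes, which differ along with treatment in every feed.

Their plastics could release different chemicals, but the mosquitoes sit in cups for less than a day, and polycarbonate's best-known leachable, bisphenol A, is barely volatile at 26 °C. I would give that little weight. Black and clear walls also absorb radiation differently, which could matter because early parasite development is sensitive to heat. Since you hold the boxes at the same temperature and humidity, that concern largely falls away too.

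The walls also determine how much light gets in. Candidate mosquitoes will experience afternoon light and the normal transition to night, while controls enter darkness three hours before feeding. Anopheles coluzzii is a night feeder, and light suppresses its biting, so controls may feed more readily. Keeping only fully engorged females limits differences in meal size, but it does not equalise their physiology, and it may select different subsets from the two groups.

Light also acts on the daily rhythms that regulate mosquito digestion, immunity and oxidative defences. Your unequal exposure spans gamete formation, fertilisation and much of ookinete development, when the parasite population passes through a severe bottleneck. A modest change in the midgut then could alter oocyst counts a week later. If darkness favours infection, an inactive antibody would appear protective. I cannot be sure of the size or direction of that effect, but five feeds would repeat it five times, and neither blinding nor mixed models could separate it from treatment.

As designed, even a consistent, significant reduction would not justify advancing the antibody, because there is a real risk that lighting produced it. Put both groups in the same type of box under the same lighting, with cups randomly allocated among boxes. A substantial reduction under those conditions would support further development.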